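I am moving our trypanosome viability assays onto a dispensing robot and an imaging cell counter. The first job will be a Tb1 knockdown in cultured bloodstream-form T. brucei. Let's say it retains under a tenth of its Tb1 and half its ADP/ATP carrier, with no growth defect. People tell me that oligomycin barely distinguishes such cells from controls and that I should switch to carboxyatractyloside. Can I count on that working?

Yes, for the cells you describe. Their carboxyatractyloside IC50 drops by a factor of ten or more, compared with about two for oligomycin, and automation does not alter that sensitivity. Dispense 0.98 to 4000 µM, normalize each culture to its drug-free wells, and take the ratio of uninduced to induced IC50. The size of that ratio may owe something to the halved carrier, the depleted ATPase or both. Make the switch, and use blue native blots to confirm that FoF1 complexes are missing before you report their loss.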